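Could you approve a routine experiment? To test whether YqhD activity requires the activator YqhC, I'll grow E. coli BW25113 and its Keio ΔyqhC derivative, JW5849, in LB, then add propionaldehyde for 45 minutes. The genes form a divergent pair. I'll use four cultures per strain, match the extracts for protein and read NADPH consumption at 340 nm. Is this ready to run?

The part I'd question is taking a deletion's boundaries on trust when something else you need lies right beside them. A cut that runs slightly long removes two functions, and the one you aimed at appears to account for both. Enzymologists meet this when a published loop deletion in a polymerase also takes a DNA-contacting hinge residue, making the entire loop seem necessary.

For you, the vulnerable neighbour is yqhD, and JW5849 is known to be missing its beginning. It is effectively a double mutant. You would get just the low activity you expect, whether or not YqhC is required.

Change the strain before you start. Plot the Keio primers' homology arms on the BW25113 genome to see the overlap, and build a shorter deletion inside yqhC that keeps all the DNA between the genes. Confirm both junctions by sequencing. Then run your protocol on that strain and the parent, adding a yqhD knockout to show how much activity comes from other enzymes.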